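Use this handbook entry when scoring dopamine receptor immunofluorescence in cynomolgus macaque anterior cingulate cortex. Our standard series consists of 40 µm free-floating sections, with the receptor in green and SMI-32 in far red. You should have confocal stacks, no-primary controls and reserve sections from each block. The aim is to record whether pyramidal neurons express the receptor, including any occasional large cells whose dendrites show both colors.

1. Log large double-labeled cells as undetermined, never as "putatively pyramidal." SMI-32 also marks some multipolar probable interneurons, which could supply every overlap. Their abundance is unmeasured.
2. Follow their dendrites to the soma, because size cannot distinguish the types. Pyramidal identity requires a pyramidal body and a dominant apical dendrite pointing toward the pia.
3. Repeat the same receptor stain with neurogranin on reserve sections, because real pyramidal expression should recur.
4. Enter "pyramidal" only when both checks support it, since either can mislead. Multipolar cells without overlap are probably interneurons, and disagreements stay unresolved.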